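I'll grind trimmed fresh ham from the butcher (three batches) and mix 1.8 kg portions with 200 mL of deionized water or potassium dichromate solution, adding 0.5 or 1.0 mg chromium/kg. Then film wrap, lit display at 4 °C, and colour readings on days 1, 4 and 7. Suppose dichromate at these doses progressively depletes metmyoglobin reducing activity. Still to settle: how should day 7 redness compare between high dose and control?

Fresh ham is uncured, so its redness under oxygen-permeable film comes mainly from oxymyoglobin. This steadily oxidises to brown metmyoglobin, helped along by grinding and light, while the meat's reducing activity converts some back. If dichromate progressively removes that activity, metmyoglobin will accumulate faster, and the difference should build over the display period. Any direct oxidation of pigment or lipid by chromium(VI) would push the same way. Every portion gets 10% added liquid, so pigment dilution is shared.

Could the control be so brown by day 7 that no difference remains? It will certainly fade, as its own reducing activity runs down. To erase the gap, though, both groups would have to approach complete surface browning. Fresh, trimmed pork at 4 °C usually discolours gradually and should retain some red pigment after a week, while the treated meat will have spent days with less capacity to regenerate it. Fading in the control may narrow the gap, but is unlikely to remove it.

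I'll compare a* within each of the three batches, using hue angle as a supporting measure of browning. The groups should be closest on day 1 and separating by day 4, although the size of the gap depends on how much activity is lost.

On day 7, the 1.0 mg/kg meat should be less red than the control, with lower a*, a higher hue angle and more metmyoglobin, and the 0.5 mg/kg meat probably in between.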